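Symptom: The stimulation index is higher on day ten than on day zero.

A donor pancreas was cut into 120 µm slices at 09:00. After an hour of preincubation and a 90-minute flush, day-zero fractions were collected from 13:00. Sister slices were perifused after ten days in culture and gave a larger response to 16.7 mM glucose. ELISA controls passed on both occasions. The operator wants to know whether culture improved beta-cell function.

The day-zero fractions were collected only four hours after cutting. At that age slices tend to respond poorly to glucose, probably from transient stress, and the preincubation and flush do not appear to cure it. Older cultures can beat such a reference without having gained any function.

Label this run as unrested and make no claim of improvement. It cannot be rescaled into a valid baseline. Also compare absolute basal insulin between runs, since a shift there changes the index.

For the next donor, hold slices for about 24 hours before the reference run. Keep them well oxygenated on coated, gas-permeable perfluorocarbon dishes at 30 °C, with at most three slices in 1 mL of medium containing protease inhibitors. Replace the medium every 8–12 hours. Then preincubate, flush and stimulate as before, and compare day ten with that result.

This explanation has limited experimental backing. To confirm it locally, divide consecutive slices between the cutting day and the next, and look for a stronger next-day response.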